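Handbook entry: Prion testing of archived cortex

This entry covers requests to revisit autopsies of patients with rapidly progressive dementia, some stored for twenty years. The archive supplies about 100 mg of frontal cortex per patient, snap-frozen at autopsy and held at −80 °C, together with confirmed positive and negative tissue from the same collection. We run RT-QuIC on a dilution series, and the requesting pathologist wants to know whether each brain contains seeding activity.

Use the routine brain dilution series. A separate calling dilution has to be established when tissue has been formalin-fixed, embedded and dewaxed, because concentrated preparations of that material can give signal in negatives, and the microtome can transfer prions between blocks. This cortex went straight into the freezer, so our existing validation applies, whatever its age.

1. Take a piece of each specimen with disposable instruments under the normal prion containment rules. Positive brain is rich in seeds, and instruments must never pass between patients.
2. Prepare a 10% weight-per-volume homogenate in the routine buffer and clear it with a brief, slow spin. Record this as 10⁻¹ so that all dilutions refer to tissue.
3. Make the usual tenfold series, changing tips at each transfer. A range is useful because concentrated frozen brain inhibits amplification, while very dilute samples run out of seeds.
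4. Add 2 µL to 98 µL of reaction mix in four wells per dilution. Replicates distinguish consistent seeding from a stray reaction.
5. Include the positive tissue, the negative tissue and unseeded wells. These show that the substrate responds to seeds and remains stable without them.
6. Run the established program with the threshold and time limit validated for frozen brain. Settings derived from paraffin material do not transfer.
7. Inspect the controls before reading patients. If they fail, find the fault and repeat the plate, because its results cannot be interpreted.
8. Report seeding activity when a sample meets the routine replicate criterion within the validated range. Flat wells at the concentrated end do not cancel consistent reactions further down, since inhibition is expected there.
9. Repeat samples with only isolated rising wells, as these are inconclusive. Report a series that stays flat throughout as having no detectable activity, and state the region tested, because the result describes only that tissue.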